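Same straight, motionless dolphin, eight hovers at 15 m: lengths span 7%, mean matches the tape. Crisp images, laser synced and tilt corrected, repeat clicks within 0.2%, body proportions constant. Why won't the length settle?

My best bet is laser height error, magnified by flying so low. Constant proportions and repeatable clicks mean the whole image is being scaled differently between hovers, and 7% at 15 m corresponds to about a metre of range, or a standard deviation near 0.35 m. That's plausible over water even from a synced, tilt-corrected laser rated at 0.1 m, and errors in both directions can leave the mean right.

With a 25 mm lens on Micro Four Thirds or equivalent, repeat the eight hovers at 40 to 50 m, permit allowing. If the error stays similar in metres, expect a third to a half of the scatter, with much the same mean. Check that the rostrum and fluke notch remain clear, and climb less with a wider lens.

Over water, weak returns or returns from below the surface can make the range wander. Beside a pool or on shore, the spot may instead land on the animal in one hover and on a deck, handler or lower ground in the next. Keep the beam on one surface level with the animal, reject weak returns, and take the median of a second or two of steady readings. Check that the mount is rigid as well.

The less likely cause is changing camera magnification, through digital stabilisation, zoom or refocusing. Focus alone is unlikely to give 7% in crisp images at that distance. Shoot uncropped stills with stabilisation off and zoom and focus locked, and keep the dolphin centred to limit distortion.

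To separate these, look at the raw ranges around each exposure. If range jumps while the dolphin's pixel length holds steady, it's the laser. If pixel length jumps while both laser and barometric heights hold steady, it's the camera. Should each hover look clean and climbing not help, fly eight more over a taped pole on flat, dry ground. Scatter that disappears implicates the surface at your dolphin site. If it persists, fix the aircraft a taped distance from a wall and see whether range or pixel size changes between restarts.

For the next session, especially if you must stay low, put a rigid 2 m scale beside the dolphin at the level of its body, which bypasses both problems. For the existing data, use the mean of all eight hovers and treat a single hover as having a standard deviation of roughly 2.5%.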